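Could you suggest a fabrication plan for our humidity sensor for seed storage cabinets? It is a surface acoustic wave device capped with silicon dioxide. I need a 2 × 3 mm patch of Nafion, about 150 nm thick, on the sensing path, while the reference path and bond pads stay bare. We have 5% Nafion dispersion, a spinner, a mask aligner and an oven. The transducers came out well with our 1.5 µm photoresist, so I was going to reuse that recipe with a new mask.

Change the resist for this layer to one that is 15–20 µm thick, about a hundred times your finished film.

Your usual resist looks ample beside 150 nm, but Nafion arrives as a liquid. Its wet thickness is roughly the dry thickness divided by the solids volume fraction. At the dilution below, that is 150 nm / 0.003, or 50 µm. A 1.5 µm step stays submerged until late in drying, which encourages a continuous sheet that can tear or take your patch with it. The likely benefit of a tall wall is that it emerges while the liquid can still flow, leaving each patch isolated.

Run these steps on an oxide-coated coupon first.

1. Pattern openings in 15–20 µm of AZ 4620 or a similar resist, including your smallest feature.
2. Mix one part 5% Nafion with five parts isopropanol. Alcohol can attack resist, but this mixture has worked with thick layers.
3. Spin at 750–1000 rpm for 3–10 seconds.
4. Cure for 20 minutes at 120 °C in a convection oven to promote bonding. Expect about 60–420 nm.
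5. Find a solvent, soak time and level of agitation that strip the baked resist and leave the Nafion attached.
6. Measure thickness inside the patches, since wells can hold more liquid than a flat surface. Adjust dilution or speed to reach 150 nm.
7. Profile the edges for rims, and count missing or bridged patches. If Nafion bridges the walls, deposit less before considering thinner resist.

This recipe rests on one laboratory's experience with devices at millimetre scale and above. The minimum workable resist thickness is unknown, and thin resist has not been proven to fail. Your patches are in the right size range, but let the coupon confirm the process before you commit finished transducers.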